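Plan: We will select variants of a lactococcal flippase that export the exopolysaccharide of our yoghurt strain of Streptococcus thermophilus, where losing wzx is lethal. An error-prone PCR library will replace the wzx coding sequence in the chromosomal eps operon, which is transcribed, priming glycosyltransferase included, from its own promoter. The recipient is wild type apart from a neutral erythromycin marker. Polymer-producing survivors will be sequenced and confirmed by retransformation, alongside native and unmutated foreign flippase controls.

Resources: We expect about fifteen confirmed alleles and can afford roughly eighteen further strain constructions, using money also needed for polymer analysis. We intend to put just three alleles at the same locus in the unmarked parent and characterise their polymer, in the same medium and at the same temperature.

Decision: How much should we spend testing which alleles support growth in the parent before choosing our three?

Our selection already asks each allele to do almost exactly what it must do in the parent. Losing wzx is lethal, so a survivor that still makes polymer should have a flippase that clears the lipid-linked repeat units fast enough to sustain growth. Extra testing would pay only if the parent made that job harder.

It could be harder if we had selected on a multicopy plasmid or behind a strong promoter, where abundance can rescue a poor enzyme. But our variants sit at the wzx locus under the operon's own promoter, just as they will in the final strains. We would also worry if the recipient made fewer repeat units, since a flippase that copes with a trickle could leave undecaprenyl phosphate trapped at full flow. Here the priming glycosyltransferase is expressed natively throughout. The medium and temperature also stay the same, so we have no reason to expect a change in sugar supply or protein folding. That leaves the erythromycin marker, which is neutral.

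A survivor could still owe its life to a second mutation that slows polymer synthesis. Requiring polymer removes those that shut the pathway off, and retransformation separates the allele from partial suppressors in the original isolate. The native and unmutated foreign controls show us what real rescue and background escape look like. Each confirmed allele will therefore have supported growth in a fresh background that is effectively the parent.

Testing all fifteen would use fifteen of our eighteen or so constructions, twelve more than we need, largely to repeat that result. An occasional construction may fail, but we would discover that while making the chosen strain and could move to the next allele for the price of one more. Meanwhile, the amount, size and composition of the polymer remain unknown, and measuring them draws on the same money.

We can be quite confident that the confirmed alleles will transfer, so we should spend nothing on a separate growth screen. We will choose three from the sequences and retransformation results, build them in the parent, and keep the remaining money for polymer analysis.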